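A peptide engineer would naturally assume that a tagged substrate accepted by one ring-forming enzyme will suit another, given the right recognition sequence. But the enzyme encounters the tag as well. FLAG, tolerated by one system, can stop modification by ProcM, possibly because it is so highly charged.

An immunologist might similarly expect an antibody to keep its selectivity when carrying a short antigenic peptide. Yet the peptide can bind dendritic cells through an unidentified partner, so cells lacking the antibody's receptor are stained too. One attachment prevents an interaction and the other creates one, but neither is an inert passenger.

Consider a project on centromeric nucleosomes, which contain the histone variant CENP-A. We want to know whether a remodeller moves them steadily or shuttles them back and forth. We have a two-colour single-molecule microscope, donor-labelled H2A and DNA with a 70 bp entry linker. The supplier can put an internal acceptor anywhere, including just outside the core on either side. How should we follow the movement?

The choice determines whether an attachment must cross a working surface, where it is most liable to change native contacts. An entry-side acceptor would be fed into the histone wrap, much as FLAG is presented to its enzyme. If it caught there and the DNA slipped back, a steady motor could appear to shuttle. Evidence from ordinary nucleosomes varies by laboratory, so with CENP-A this is a possibility to test. Unlike the antibody's cargo, this label can simply be sent away from the troublesome contact.

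Place the acceptor on the exit side and retain the long entry linker. If an entry label is also wanted, compare both constructs with unlabelled nucleosomes by native-gel sliding, examining product positions and yields. Poorer sliding would mean that its FRET resets may be label-induced failures. Include recordings with enzyme but no ATP, and with a non-hydrolysable analogue, because binding can generate about half an entry-side rise with no fewer resets. Attribute only the additional change to hydrolysis.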